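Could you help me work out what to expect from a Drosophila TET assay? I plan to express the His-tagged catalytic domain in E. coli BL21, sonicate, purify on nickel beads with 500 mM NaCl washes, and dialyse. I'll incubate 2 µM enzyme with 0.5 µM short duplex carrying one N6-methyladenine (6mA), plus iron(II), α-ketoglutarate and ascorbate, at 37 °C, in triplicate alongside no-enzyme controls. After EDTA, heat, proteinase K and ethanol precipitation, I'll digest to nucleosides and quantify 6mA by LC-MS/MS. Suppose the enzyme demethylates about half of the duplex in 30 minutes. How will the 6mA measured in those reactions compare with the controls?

Let's count the 6mA going in. We have 0.5 µM from the duplex, and demethylating half leaves 0.25 µM. The hydroxymethyl intermediate loses formaldehyde to give adenine, and any that lingers has a different mass, so we won't count it as 6mA.

We should also ask what the enzyme brings with it. BL21 is Dam-positive, with roughly 1.5–2% of its adenines methylated, and any copurifying DNA would be absent from our no-enzyme controls. Taking the protein as roughly 100 kDa, we have 200 ng/µL. If it carries 1% DNA by mass, we add 2 ng/µL, or about 1.5 µM adenine and 0.03 µM 6mA. That only moves our result from 50% to about 56%. To hide the loss completely, we would need DNA approaching a tenth of the protein's mass. That is unlikely after 500 mM salt washes and would show as an A260/A280 well above 1, against about 0.6 for clean protein.

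We should therefore see about half as much 6mA as in the controls, perhaps slightly more. An enzyme-containing sample quenched with EDTA at time zero would measure any small offset.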